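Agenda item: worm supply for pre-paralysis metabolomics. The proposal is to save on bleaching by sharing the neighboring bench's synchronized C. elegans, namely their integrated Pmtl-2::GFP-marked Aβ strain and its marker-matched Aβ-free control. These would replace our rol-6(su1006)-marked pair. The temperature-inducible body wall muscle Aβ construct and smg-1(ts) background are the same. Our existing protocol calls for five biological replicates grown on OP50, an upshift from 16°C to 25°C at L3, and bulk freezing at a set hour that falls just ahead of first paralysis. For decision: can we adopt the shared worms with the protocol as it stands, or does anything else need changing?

Within the shared pair, both strains carry Pmtl-2::GFP, so the metabolic cost of making intestinal GFP should largely cancel. The mtl-2 promoter responds to metals and some stresses, but fluorescence is not your readout. Losing the roller phenotype changes movement and perhaps energy use, though again on both sides of the comparison. The smg-1(ts) background, food and temperature shift are common to both as well, so I see little to object to in the marker itself.

The less secure comparison is between the new Aβ strain and the old one, because the old one supplied your harvest hour. Having the same construct does not make them the same integrant. An array built with a different marker will generally have its own copy number and insertion site, and both influence how quickly Aβ accumulates after the upshift. Paralysis depends on that accumulation, so onset could move by hours in either direction despite an identical induction mechanism.

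Your protocol has little tolerance for this, since it deliberately freezes just ahead of first paralysis. If the shared strain is faster, the pellet will include paralyzed animals whose reduced movement and feeding alter energy metabolites, amino acids and lipids. The Aβ-free controls will still be active, so those consequences would look like early Aβ effects. If it is slower, you may sample before the changes you want have developed. Five replicates would simply reproduce the same timing error, and nobody can score paralysis in a frozen pellet. The timing may prove unchanged, but finding out takes a few plates, which is cheap beside a metabolomics run.

For the minutes, I would adopt the shared worms, subject to one paralysis time course before any collection. Use the neighbors' synchronized pair on your plates, with your L3 upshift and incubator, and score hourly from well before the current harvest time until onset is clear. If onset matches the old strain, keep the protocol as written. If it moves, reset the freezing hour for both strains to preserve your original margin ahead of first paralysis.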